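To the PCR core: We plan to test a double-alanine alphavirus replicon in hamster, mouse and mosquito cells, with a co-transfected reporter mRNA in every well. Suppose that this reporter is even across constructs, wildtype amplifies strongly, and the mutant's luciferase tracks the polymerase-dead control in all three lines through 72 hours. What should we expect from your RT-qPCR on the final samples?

Failed delivery would be the first worry, but your even co-transfection signal answers that.

You are giving a handicapped genome three days in which to be copied. Wherever an impaired population multiplies, rare members free of the impairment can outgrow the rest. In replicons, wildtype sequence can take over in one host within 48 to 72 hours, making necessary residues seem dispensable there.

Such a takeover, however, needs amplification, and misleads by producing signal. Your mutant would be at background in every line throughout, so there would be no growth to credit to the wrong genome.

Expect RNA levels near those of the polymerase-dead control, mostly leftover input. Send the samples as usual, with no sequencing for revertants, and report no detectable replication in these lines. Then test protein stability, since the substitutions might simply cause the protein to be degraded.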